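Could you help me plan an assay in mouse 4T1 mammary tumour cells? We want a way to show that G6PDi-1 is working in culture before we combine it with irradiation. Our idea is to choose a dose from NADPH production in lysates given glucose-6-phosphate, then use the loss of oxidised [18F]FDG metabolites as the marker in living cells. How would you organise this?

First find out which way your marker moves. In human HT29 cells, G6PDi-1 and DHEA raise FDG uptake and the share of label in the oxidised products, FD-PGL/PG1. This happens even though drug-free G6PD knockdown lowers that share, with H6PD knockdown making little difference. Inhibition in a lysate therefore does not guarantee a smaller peak in cells. Results vary from lab to lab, and in 4T1 the rise is a risk to test for.

1. Seed matched wells for vehicle and G6PDi-1, with spares for cell counts. Include 50 µM and the dose you intend to use with irradiation.
2. Start with medium containing 1 g/L glucose. Repeat in your working medium if it differs.
3. Add the treatment 1 h before FDG or together with it, and label for 1 h.
4. Wash the cells and measure decay-corrected uptake per cell.
5. Run extracts on radio-HPLC, and divide FD-PGL/PG1 radioactivity by the total in the trace.
6. In other wells, knock down G6PD and H6PD individually with mouse-specific siRNA pools, starting at 12.5 nM, beside a non-targeting control. Verify protein loss by immunoblot and label at 72 h without drug. This tells you which enzyme contributes to the peak in 4T1.

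If the drug leaves the share unchanged, draw no conclusion until you know that the compound is active and the peak stands well above background. If the share rises, the peak is unusable as your inhibition marker, but you have not shown that inhibition failed. Giving lysates FDG-6-phosphate cannot replace these steps, because lysates can miss oxidation that whole cells perform.

Adopt the marker if the share falls both with the drug under your working conditions and with G6PD knockdown. Otherwise, choose an independent measure of drug action for the irradiation work.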